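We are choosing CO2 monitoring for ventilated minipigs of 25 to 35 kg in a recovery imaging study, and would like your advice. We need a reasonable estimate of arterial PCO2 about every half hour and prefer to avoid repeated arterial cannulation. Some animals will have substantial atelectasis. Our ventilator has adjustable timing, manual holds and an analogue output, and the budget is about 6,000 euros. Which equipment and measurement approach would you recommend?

I would buy a mainstream capnograph with waveform export and calibrate it against arterial gases in each animal, using one catheter per session. End-tidal CO2 alone can underestimate PaCO2 by 10 mm Hg or more with substantial atelectasis, and the gap moves as the lung collapses or reopens.

1. Allow roughly 2,000 to 3,500 euros for the capnograph and adapters, subject to quotes. Borrow a gas analyser if possible, or price a used handheld one. For MRI, choose sidestream with a long line and the monitor outside the room.

2. Place a 22 G catheter in an auricular or saphenous artery after induction. Percutaneous access suits recovery work, and ultrasound helps.

3. Start at 8 to 10 mL/kg, 15 to 20 breaths per minute and PEEP 5 cm H2O, as your imaging protocol allows. After 15 stable minutes, pair a gas with a one-minute end-tidal average.

4. Add that gap to each half-hourly reading. Repeat the gas about every two hours, hourly with atelectasis, and after changes in position, PEEP or blood pressure.

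5. Take readings before imaging breath holds, or several minutes afterwards, because holds temporarily raise end-tidal CO2.

Your ventilator also lets you pilot a 10-second end-inspiratory hold followed by a 4-second expiration, in stable animals making no breathing efforts. Read CO2 at the end of that first exhalation, without adding the gap, then restore your settings. Alveolar gas mixes and moves towards venous PCO2 during the hold, so in adult humans the reading averages close to arterial, though it is unvalidated in pigs. Holds may also reopen the atelectasis you want to image. Log the analogue output alongside CO2 and compare with gases drawn just before the hold in the first four to six animals, including atelectatic ones. Adopt it only if it makes the gap more consistent, aiming for errors within about 5 mm Hg.

If arterial access fails, central venous PCO2 usually runs about 4 to 8 mm Hg higher with stable circulation and is a useful check. For frequent sessions, consider an implanted arterial port. Transcutaneous monitoring is less affected by lung disease, but usually exceeds your budget new and needs validating on thick pig skin.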